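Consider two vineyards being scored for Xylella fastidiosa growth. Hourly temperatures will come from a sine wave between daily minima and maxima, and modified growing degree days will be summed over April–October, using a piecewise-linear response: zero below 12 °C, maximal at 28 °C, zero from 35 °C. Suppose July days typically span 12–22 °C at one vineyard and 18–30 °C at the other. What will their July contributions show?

Let's put both days on the response curve. We'll assume one unit per degree above 12 °C, reaching 16 at 28 °C and then falling linearly to zero at 35 °C. The cooler vineyard stays entirely on the rising limb, so its mean of 17 °C gives 5 degree days daily, or about 155 for July.

The warmer vineyard averages 24 °C, which would give 12 daily if the response kept rising. Our sine wave spends about six hours above 28 °C, but even at 30 °C the response is still about 11.4. Allowing for that afternoon dip costs roughly 1.2 daily, leaving about 10.8, or 335 for July.

Now, real days aren't sinusoidal, and we shouldn't assume the error cancels, because the sites occupy different parts of the curve and may have different daily shapes. At the cooler site, only the true mean matters. If it differs from the midpoint of the extremes by half a degree to a degree, we are off by roughly 15–30 degree days for the month. At the warmer site, we have a similar error in the mean, plus uncertainty about the hot hours. Even doubling the afternoon penalty would remove only about 35 more. Neither site's typical day goes below 12 °C or approaches 35 °C, so there is little time beyond the cutoffs to misjudge. Closing a gap of about 180 would take an error equivalent to nearly 6 °C all month, far beyond what the daily shape could plausibly cause.

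So we expect both vineyards to accumulate growth in July, with the warmer one contributing a little over twice as much, roughly 335 against 155 modified degree days. Different intermediate slopes would shift those totals, but the warmer vineyard would remain clearly ahead.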